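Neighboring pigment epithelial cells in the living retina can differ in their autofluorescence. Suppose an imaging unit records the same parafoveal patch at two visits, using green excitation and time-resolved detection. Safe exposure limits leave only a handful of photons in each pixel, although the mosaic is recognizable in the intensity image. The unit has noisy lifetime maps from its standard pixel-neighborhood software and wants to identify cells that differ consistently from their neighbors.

Neighborhood fits use few photons and can straddle cell boundaries. Instead, outline complete cells, remove their one-pixel borders, and add the unsmoothed histograms inside each outline. Fit two exponentials by maximum likelihood wherever the total reaches 300 photons. With amplitudes normalized to one, τm = a₁τ₁ + a₂τ₂.

Expect these lifetimes to exceed those in the old maps. Better sampling of late photons is a plausible but unproven explanation. Because changing the analysis can imitate a change in the retina, process both visits identically.

Findings vary among laboratories, and the offset can depend on counts and fitting algorithm. Establish its size from paired analyses of your own recordings, then repeat with randomly thinned histograms and a second estimator.

Pooling does not make individual amplitudes or component lifetimes dependable, so reserve them for image averages. Compare single cells by their more repeatable phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t). Here h(t) is the cell's histogram and ω is 2π times the laser repetition rate. Look for cells whose displacement from their neighbors recurs at both visits.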